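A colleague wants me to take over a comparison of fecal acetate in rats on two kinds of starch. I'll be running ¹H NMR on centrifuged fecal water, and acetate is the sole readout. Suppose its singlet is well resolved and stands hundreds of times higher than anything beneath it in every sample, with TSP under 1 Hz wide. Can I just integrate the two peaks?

I'd worry if I were after weak signals. Unfiltered rat fecal water has a broad background that varies between samples and adds to their integrals, and for those I'd use a washed 3 kDa filter. Here my only target is resolved and towers over whatever is underneath, so that contribution is negligible. The reference is sharp as well. Neither filtering nor special subtraction is needed for this question. I'll prepare both groups alike, phase, apply the ordinary linear baseline correction, and integrate acetate against TSP.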